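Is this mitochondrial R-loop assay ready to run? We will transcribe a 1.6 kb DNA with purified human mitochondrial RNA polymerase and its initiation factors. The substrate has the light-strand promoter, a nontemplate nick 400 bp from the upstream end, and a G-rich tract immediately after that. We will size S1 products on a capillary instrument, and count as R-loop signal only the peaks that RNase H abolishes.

Your scoring rule assumes that displacement is reversible, although the strand being displaced is cut. A loose tail can find base pairs within itself, and once it has, it may be slow to rejoin its complement even when the way is clear. Removing the intruder then leaves that complement more exposed than before.

In your substrate, the tail would be the G-rich DNA beyond the nick, and the intruder the transcript. Peaks caused by R-loops could grow with RNase H, and your rule would discard them. You might report no R-loops in a sample that has plenty.

On nicked plasmids transcribed by phage polymerase, the displaced strand often self-pairs, probably through ordinary hairpins, and RNase H opens a template gap where S1 breaks the molecule. For your polymerase and sequence this is only a suspicion, so run a pilot before adopting the rule.

Predict the folding of the strand beyond the nick, treating the result as a hint, since there is no established threshold. Titrate S1 until it barely cuts nicked, untranscribed DNA. Then test nicked and unnicked substrates, with and without transcription, using no enzyme, each alone, and both simultaneously. A gap should produce a narrow 400 bp peak ending at the nick and a broad downstream hump below 1.2 kb. If these are strong only with nicking, transcription and both enzymes, drop the rule, and verify hybrid removal by loss of an S9.6 gel supershift.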